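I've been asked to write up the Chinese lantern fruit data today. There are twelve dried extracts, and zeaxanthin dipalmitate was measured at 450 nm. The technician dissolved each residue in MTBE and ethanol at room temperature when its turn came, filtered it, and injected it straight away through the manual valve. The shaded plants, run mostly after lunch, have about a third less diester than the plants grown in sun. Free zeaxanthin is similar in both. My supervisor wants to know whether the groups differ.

A lower diester peak late in the day, with the free pigment unchanged, makes me think about solubility. That pattern can appear when rich extracts spend hours in a chilled autosampler, where the dipalmitate probably crystallizes despite the MTBE. In that situation I would hold the vials at 20 °C and let an antioxidant deal with oxidation.

But these samples waited as dry residues. Each became a solution only moments before it went onto the column, and none of those solutions was cooled. The afternoon samples had no more opportunity to precipitate than the morning ones. There is no tray setting to change, and an hourly holding test would describe a wait that never happened.

I'll do the ordinary workup. I'll confirm that the check standards agree across the day and that the large peaks lie within the calibration range. Then I'll calculate content as concentration times extract volume divided by tissue mass, allowing for any dilution, and compare groups with plants as the replicates. If the routine checks pass, I'll report the lower content in shaded fruit as measured, with its confidence interval.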